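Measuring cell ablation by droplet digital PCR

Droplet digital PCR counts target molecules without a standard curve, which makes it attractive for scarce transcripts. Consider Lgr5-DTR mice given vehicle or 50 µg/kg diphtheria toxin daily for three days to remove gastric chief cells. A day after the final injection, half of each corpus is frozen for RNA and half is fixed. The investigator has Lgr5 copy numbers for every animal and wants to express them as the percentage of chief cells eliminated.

Obtain that percentage by counting cells immunostained for gastric intrinsic factor (GIF) in the fixed half. Use vertically sectioned glands from matched corpus regions, and calculate for each mouse:

Depletion = 1 − (GIF+ cells per gland ÷ vehicle mean).

Multiply by 100 for a percentage. Costain with GSII lectin and Ki67, tallying possibly transitional GIF+GSII+ cells separately. Success means near-complete loss of basal GIF+ cells, confirmed histologically, while controls retain theirs.

Copy number cannot supply this figure because it reflects both the number of expressing cells and the transcripts in each. Chief cell loss raises stromal R-spondin 3, which apparently induces Lgr5 in surviving gland and isthmus cells. After three daily doses, this can erase the entire expected decrease, even with chief cells almost gone. A more precise instrument measures the same compensated total, and in situ hybridization also detects the induced transcripts.

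The evidence is limited, and laboratories have had mixed results. Follow Lgr5 alongside GIF counts over time to check how it behaves in your own animals.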